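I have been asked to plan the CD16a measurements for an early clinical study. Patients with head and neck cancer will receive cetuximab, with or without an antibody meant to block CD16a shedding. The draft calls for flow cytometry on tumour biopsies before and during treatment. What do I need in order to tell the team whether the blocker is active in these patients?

I need blood too. In Fcγ receptor-humanised mice with subcutaneous tumours, a blocker can prevent antibody-induced CD16a loss on blood NK cells, while the combination lowers tumour NK CD16a yet inhibits growth. That fall isn't established in human tumours, so here it is a risk. I'll first check that cetuximab alone lowers the percentage of CD16a-positive blood NK cells from baseline, then ask whether the blocker prevents this. Rescue would indicate systemic activity without proving that cleavage has stopped. I'll request paired blood samples and won't call the blocker inactive on biopsies alone.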